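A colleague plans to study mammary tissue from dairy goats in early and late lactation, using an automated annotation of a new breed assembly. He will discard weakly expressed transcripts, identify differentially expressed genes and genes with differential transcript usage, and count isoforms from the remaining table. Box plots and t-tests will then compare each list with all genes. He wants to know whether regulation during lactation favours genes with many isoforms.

The most important addition is a look at the annotation before filtering. In Ensembl's Atlantic salmon Ssal_v3.1 annotation, release 112, counts run to ten and no further. That does not show that the goat annotation has a ceiling, but his filtered table could obscure one, and his t-tests would treat the top value as exact. I suggest this sequence.

1. Count distinct transcript IDs per gene in the complete GTF, and tabulate the number of genes at each value. Use these counts for the comparisons.
2. Inspect the highest values. A tail that dwindles smoothly to a few scattered genes supports keeping everything and analysing counts as usual. For an abrupt stop or a heap at the maximum, search the pipeline documentation for a limit, or see whether those genes have more transcripts in RefSeq. A technical cap is possible, but thin evidence or strict filtering could also make counts run out.
3. Whatever the tail shows, replace "all genes" with those that passed the same filters and could have been significant in each analysis. Only genes with two or more isoforms can show differential usage, so eligibility alone can create apparent enrichment.

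The remaining steps apply if he finds a ceiling, at a count of K.

4. Plot every gene, name the final bin "K or more", and report the fraction of each list and background that it holds.
5. As a first comparison, try a permutation Wilcoxon test. Rank the counts with ceiling genes tied highest, divide genes into expression bands, and repeatedly shuffle list membership within bands. Compare the observed rank sum with the shuffled ones.
6. Repeat without ceiling genes in any group to see whether the conclusion rests on them. This exclusion is not a proven way to reduce bias.

He should run the expression analyses with these genes included, and hold the isoform figures until he has tabulated the full annotation.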